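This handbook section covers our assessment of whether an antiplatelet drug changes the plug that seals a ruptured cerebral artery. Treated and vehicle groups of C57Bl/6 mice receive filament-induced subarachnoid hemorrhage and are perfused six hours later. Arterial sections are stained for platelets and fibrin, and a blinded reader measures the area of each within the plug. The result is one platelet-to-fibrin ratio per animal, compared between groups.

1. Map the puncture before starting a cohort. In freshly euthanized mice, advance the study filament about 2 mm beyond resistance, leave it in place and trace its exit. Existing evidence is limited, and the site probably shifts with strain or filament size.
2. In study animals, lift the brain gently and cut the internal carotid flush with the carotid canal's inner opening, under direct vision. This step matters most. In C57Bl/6 mice the filament usually appears to perforate proximally, where the artery bends sharply after entering the skull. A bifurcation block would often contain only spilled blood, which could be scored mistakenly as plug.
3. Cut distally beyond the bifurcation, retaining a middle cerebral stump and the proximal anterior cerebral artery, because some animals tear farther along.
4. Section from the proximal end. Score only thrombus at a breach with intact vessel on both sides, since this identifies the true plug.
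5. If the breach is missing or meets the cut edge, inspect the skull-base stump, because these margins are not histologically validated. Never record an unfound plug as zero.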